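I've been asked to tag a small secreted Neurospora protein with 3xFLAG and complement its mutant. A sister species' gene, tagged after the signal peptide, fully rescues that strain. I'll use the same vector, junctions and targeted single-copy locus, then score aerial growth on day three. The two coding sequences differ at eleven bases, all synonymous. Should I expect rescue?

The obvious worry is variation between insertion sites, but both constructs go to one locus.

More interesting is that I'm letting one gene's success vouch for another's. Added bulk and charge can disrupt contacts in one protein that its relative keeps intact. With small secreted orthologs, the same tag can leave one active and the other correctly delivered but dead, which is when a tagged surrogate earns its keep.

That requires some difference between the proteins, or between the cells processing them. Here there is none. Synonymous changes leave every amino acid alone, and the junctions and host also match. I will be making the very polypeptide that already rescues.

So I expect rescue, and have no reason to build alternative tags. I'll make the one construct, confirm its sequence and expression as usual, and score it beside wild type and the mutant.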